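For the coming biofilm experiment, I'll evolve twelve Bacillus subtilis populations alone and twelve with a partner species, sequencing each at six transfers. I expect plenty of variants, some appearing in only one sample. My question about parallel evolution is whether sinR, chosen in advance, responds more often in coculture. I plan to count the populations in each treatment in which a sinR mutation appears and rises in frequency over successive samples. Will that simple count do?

It will. The concern with time-series data arises when I merge every mutated gene into a list and compare lists by Jaccard similarity, the intersection divided by the union. Mutations detected once in unshared genes then enlarge the union and make replicates look less alike. For that analysis I would need results with and without them.

But I'm counting populations for one named gene. My denominator is twelve per treatment, however many other genes pick up passing mutations. A sinR variant seen only once can't enter the numerator either, since it has to rise over successive samples. There is nothing here for transients to dilute.

So the work goes as follows.

First, I'll call variants in every sample and remove those already in the ancestor, along with synonymous changes. I'll confirm that sinR is adequately covered in every population, as I would for any gene I meant to score.

Second, I'll write down what counts as a rise before looking at the treatment labels, and apply that rule to every trajectory. A mutation won't have to fix to qualify.

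Third, I'll give each population a single yes or no. Three rising sinR alleles in the same population still make one yes, because the population is my independent replicate.

Fourth, I'll put the counts in a two-by-two table of treatment against outcome and use Fisher's exact test. I'll report both proportions and their difference with a confidence interval, as twelve populations a side will give only moderate precision.

Finally, I'll plot the sinR trajectories so readers can see what was counted, and word the conclusion around that gene and the coculture condition as a whole.

A second analysis with single-sample variants stripped out would reproduce the same table, so I'll go ahead with the count as planned.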